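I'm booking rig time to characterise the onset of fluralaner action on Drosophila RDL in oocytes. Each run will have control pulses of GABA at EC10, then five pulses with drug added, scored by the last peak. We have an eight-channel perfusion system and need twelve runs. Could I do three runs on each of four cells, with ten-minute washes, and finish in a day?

Before counting runs, consider how little of this schedule observes the start of the process. Early effects can be overtaken as an experiment proceeds, leaving nothing in the final score. People rearing insect larvae meet this when a feed heats up midway and cools before the harvest temperature is taken.

Your last peak is the harvest reading. Also, washing may not restore an unexposed receptor, so your twelve runs could contain just four first contacts, none of them scored. You could miss an opening effect in the opposite direction and report simple progressive block.

The related isoxazoline lotilaner has just such an effect. At 100 nM with 1 μM GABA, its first peak is around 130% of control and later peaks are around 70%. The cause is uncertain, and for fluralaner this is only a possibility to test.

Book twelve unexposed cells for twelve onset measurements. Give each five 30-second baseline pulses, one per minute, then co-apply drug on that schedule. Normalise peak and end-of-pulse currents to the last control, and average across cells only within each pulse number. Allow extra cells for fipronil, which should inhibit on pulse one, and see whether fluralaner's first peak instead exceeds control.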